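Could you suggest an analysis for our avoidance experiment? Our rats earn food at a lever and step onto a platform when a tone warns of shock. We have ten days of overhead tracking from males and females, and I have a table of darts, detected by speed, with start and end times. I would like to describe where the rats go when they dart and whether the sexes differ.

Go back to the full tracks, because your table marks only the fastest part of each movement. A rat may leave the lever slowly and pass threshold just as it reaches the platform, so a crossing gets scored as platform activity.

1. Merge fragments of one movement, such as those under 0.8 s apart. Take counts, speeds and durations from these bouts.
2. Extract positions from 1 s before onset to 1 s after offset. This step matters most. One second is a starting value with limited evidence behind it, so check the video and repeat with 0.5 and 2 s.
3. Label each bout and each extended track as platform, lever, both or neither. Flag overlaps with shocks or other darts.
4. For each set of labels, fit log[P(category)/P(neither)] = sex × day, plus an intercept and day slope per rat. Compare predicted probabilities.

Report both results. If a sex difference in platform-only darts disappears after extension, the sexes may travel the same route and reach top speed at different places.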